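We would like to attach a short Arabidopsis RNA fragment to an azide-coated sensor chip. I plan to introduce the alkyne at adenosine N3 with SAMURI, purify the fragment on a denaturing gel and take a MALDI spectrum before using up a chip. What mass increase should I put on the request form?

Your spectrum will reflect both the reaction and what happens afterwards. Propargyl transfer adds 38 Da, but short, related RNAs read +28 Da after gel purification and still click. The ring probably opens and loses a formyl group. Expect this for your plant fragment too, since requesting only +38 Da could make good material look wrong.

Request +38 Da for a fresh one-hour aliquot and +28 Da for the purified sample. Then react a little with biotin azide. If it shifts on a gel against unclicked product, use the chip.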